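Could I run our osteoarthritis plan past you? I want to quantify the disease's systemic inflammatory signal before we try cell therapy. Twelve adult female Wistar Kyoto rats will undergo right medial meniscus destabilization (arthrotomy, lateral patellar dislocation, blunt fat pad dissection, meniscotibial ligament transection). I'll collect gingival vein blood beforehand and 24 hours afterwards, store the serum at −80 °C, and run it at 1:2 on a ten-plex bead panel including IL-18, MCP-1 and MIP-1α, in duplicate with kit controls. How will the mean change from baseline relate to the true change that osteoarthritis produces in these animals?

Let's put two clocks side by side. Opening the joint, dislocating the patella and dissecting the fat pad provoke cytokine release within hours, which subsides over days to a couple of weeks. Osteoarthritis after destabilization takes roughly four to twelve weeks to develop. At 24 hours, we are sampling the wound response some thirty times too early for established disease.

Next we compare sizes. Mediators from one small knee enter roughly 8 ml of plasma and are cleared within minutes to hours. Freshly injured tissue may supply enough to shift serum levels, whereas one day of altered loading should contribute almost nothing. Baseline subtraction and kit controls cannot separate those sources.

Would surgery still mislead us if we waited, say, nine weeks? Its systemic response should have largely resolved by then, although lingering synovitis or fat pad scarring could matter beside a small disease signal.

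As planned, our mean change will reflect surgery, anaesthesia and handling. Any rise will overstate the osteoarthritis contribution, which is essentially zero at that point, and will not predict the later signal. We should sample at about eight to twelve weeks, include shams receiving everything except ligament transection, and confirm disease histologically. The difference between the groups' changes from baseline is our estimate, and it may be small.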